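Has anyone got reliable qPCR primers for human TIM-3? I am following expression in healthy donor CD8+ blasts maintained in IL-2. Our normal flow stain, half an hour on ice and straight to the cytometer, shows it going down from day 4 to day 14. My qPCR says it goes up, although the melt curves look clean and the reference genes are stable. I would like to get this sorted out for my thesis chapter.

Keep your primers for the moment, because both results may be right. Older blasts can contain more TIM-3 than young ones while keeping most of it inside, out of reach of your stain. The missing measurement is total protein, taken alongside the surface reading.

Next time, prepare a pair of tubes per donor on each day, using a fixable viability dye. Give both your cold stain at saturation, wash, and fix in 2% paraformaldehyde for about 15 minutes. After washing, permeabilizing and blocking with serum, add the same TIM-3 conjugate to one tube for another half hour and plain buffer to its partner. Wash twice and run them. Take TIM-3-negative cells through the procedure too, so that sticky antibody is not mistaken for internal protein.

Remove the matched background from each median and work out two fold changes over time. If the restained tube goes up while its partner goes down, your qPCR and flow results are compatible.

The evidence behind this explanation is fairly thin, so verify the total with a western blot and look for the internal pool by confocal microscopy.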